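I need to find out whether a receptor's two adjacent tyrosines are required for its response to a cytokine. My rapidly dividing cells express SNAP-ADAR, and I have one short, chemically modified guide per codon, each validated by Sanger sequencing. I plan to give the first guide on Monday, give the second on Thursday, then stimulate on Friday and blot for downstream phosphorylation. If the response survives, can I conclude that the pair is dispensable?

You could wrongly call the pair dispensable, because that schedule may produce little doubly changed receptor. By Friday the first edit is fading, while the second has had only a day to reach the protein pool.

The gap is probably unnecessary. Short stabilized guides appear to edit and then let go, so they can share a binding region.

Transfect both together on Monday at their validated doses, repeat at 48 hours, and stimulate at about 72 hours. That timing comes from single-guide use, so adjust it for your receptor's turnover.

Support for mixing overlapping guides is still narrow. Include each guide with a non-overlapping, enzyme-recruiting partner at the same total dose. Add complementary DNA to capture residual guides before reverse transcription, and compare G/(A+G). Reconsider mixing only if the overlapping pair specifically does worse.

Finally, yields p and q put doubly edited transcripts between max(0, p+q−1) and min(p, q). Two independent yields of one half give just a quarter. Sequence individual amplicons before interpreting a surviving response, since incompletely edited receptors could explain it.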